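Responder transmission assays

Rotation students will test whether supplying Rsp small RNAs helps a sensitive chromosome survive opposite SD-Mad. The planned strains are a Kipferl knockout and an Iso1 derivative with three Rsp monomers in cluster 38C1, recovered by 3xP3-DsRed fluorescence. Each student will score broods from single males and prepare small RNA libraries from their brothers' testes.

1. Design DsRed with flanking loxP sites and excise it using Cre. Otherwise it masks this insert's weakening of SD-Mad, even with overexpression confirmed.
2. Run PCR across the site, because the marker must be absent and the repeats retained.
3. Sequence replicate testis libraries from the Kipferl genotype being scored. Accept it as corroboration only if Rsp small RNAs rise, since the ovarian increase may not carry over.
4. Repeat any negative drive assay of the marked allele with excised males, and draw your conclusion from their broods.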